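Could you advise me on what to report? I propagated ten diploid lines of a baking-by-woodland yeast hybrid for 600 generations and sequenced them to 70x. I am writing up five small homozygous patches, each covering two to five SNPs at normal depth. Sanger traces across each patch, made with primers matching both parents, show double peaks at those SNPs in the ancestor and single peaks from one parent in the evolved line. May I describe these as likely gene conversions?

Yes, report all five as likely gene conversions. Patches this small are suspect when their only support is diploid short-read genotyping, because neighboring sites can share a mapping error. In that case I would want ten SNPs or a separate test. Your Sanger traces already provide that test: they do not depend on read mapping, and the ancestor shows that both alleles amplify. You need no marker cutoff or tetrads for these patches. Tabulate them as confirmed short tracts, give their boundaries and retained parent, and include the traces along with the depth evidence against deletion.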